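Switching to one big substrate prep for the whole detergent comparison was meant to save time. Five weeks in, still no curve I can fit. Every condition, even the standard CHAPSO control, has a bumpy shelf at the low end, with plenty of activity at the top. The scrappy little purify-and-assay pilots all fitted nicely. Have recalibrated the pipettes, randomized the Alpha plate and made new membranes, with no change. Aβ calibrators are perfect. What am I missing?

My best bet is storage of the big prep, since your pilots used fresh material. Frozen C99, especially beyond a week, can stay active at saturation yet give bumpy Alpha signals at the low end. Probably Aβ aggregates in the reaction bridge the beads, inflating the signal most when product is scarce. Synthetic calibrators miss this.

Make one small prep the pilot way and assay it immediately in CHAPSO, alongside the big batch before and after 30 minutes at 100,000 g. Measure how much protein stays in the supernatant. Serially dilute the low-substrate reactions too, matching C99 in the standards: calculated Aβ times dilution factor should stay constant.

- If fresh substrate fits and dilutes proportionally while the old doesn't, the batch is responsible. Protein loss on spinning supports aggregation, but small aggregates may not pellet, so trust the fresh comparison most.
- If all three are bumpy, suspect losses during dilution. Use low-binding tubes and keep detergent and substrate buffer constant at every point.
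- If the shelf persists without enzyme, the prep is contributing background. Repurify it and subtract blanks at each concentration.

For the comparison, I'd return to small preps used immediately, reading samples promptly, with a CHAPSO curve each time to link batches. The big batch may still serve for activity checks at saturation, and size exclusion may rescue some if you assay it immediately. Before relying on that, or on unconcentrated, snap-frozen, single-use aliquots, require both a good curve and proportional dilution.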